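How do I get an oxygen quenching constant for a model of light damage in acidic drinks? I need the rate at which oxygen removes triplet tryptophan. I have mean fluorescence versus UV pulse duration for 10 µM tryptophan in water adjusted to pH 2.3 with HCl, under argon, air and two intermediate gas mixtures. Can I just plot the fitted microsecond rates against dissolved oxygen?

Each point on such a curve averages the brightness of the molecules over a pulse, so it reflects everything that dims or brightens them in that time. Triplet formation dims them. In unbuffered acid, tryptophan also brightens across roughly 0.5–10 µs, seemingly through a slow, light-induced shift in protonation. Your fitted rates would blend the two processes and pass the error into your damage model.

Repeat the measurements with 40 mM HEPES, titrated to the same pH. Although well outside its normal buffering range, it appears to make proton exchange too fast to interfere. Verify this at maximum irradiance by increasing HEPES from zero to 40 mM and checking that the last curves coincide. The mere absence of a hump is insufficient.

For each gas, fit several irradiances jointly, including a radical and a slower dark state. The triplet relaxation rate is b + kt, where b grows with irradiance and kt is the decay rate you need. Then fit kt = k0 + kq[O₂], where k0 is the oxygen-free rate. The slope kq is your quenching constant.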